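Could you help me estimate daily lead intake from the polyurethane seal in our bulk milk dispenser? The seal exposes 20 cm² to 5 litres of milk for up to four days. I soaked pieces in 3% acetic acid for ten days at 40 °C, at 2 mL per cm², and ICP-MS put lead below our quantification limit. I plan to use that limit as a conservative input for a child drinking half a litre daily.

That input may not be conservative. Some elastomers release over a hundred times more lead into 50% ethanol, the usual dairy simulant, than into acid, so get the ethanol figure before calculating intake.

Soak separate replicate pieces in each liquid under your existing conditions, counting cut edges in the area. Carry blanks through for both and derive separate quantification limits. Spike the extracts with ruthenium, dilute tenfold with 3.5% nitric acid, and remove ethanol by sonicating at 70 °C for 90 minutes. Restore the volume and measure, correcting with the ruthenium.

Take the higher lead result, and do likewise for any other element. Concentration in use equals that result × (area/volume in use) ÷ (area/volume in the test). Your ratios are 0.004 and 0.5 cm²/mL, so multiply the result in μg/L by 0.008, then by 0.5 litres for daily intake in μg.

How closely ethanol mimics milk for elastomers is unsettled, so confirm a worrying estimate in milk itself. Your present data support no intake figure for milk.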